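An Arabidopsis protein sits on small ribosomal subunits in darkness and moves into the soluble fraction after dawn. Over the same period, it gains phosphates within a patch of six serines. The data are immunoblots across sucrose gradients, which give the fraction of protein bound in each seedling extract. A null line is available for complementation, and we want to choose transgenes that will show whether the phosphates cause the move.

Consider what sets the bound fraction, F. In a simple steady state, protein binds at rate a, leaves through phosphorylation at rate p, and leaves unaided at rate u. Balancing these gives a(1 − F) = (p + u)F, so

F = a / (a + p + u).

The gradient therefore sees only the sum p + u. Alanines lower p, but if the serines also support binding, they raise u. Removing just the main kinase targets can collapse p while sparing u, so F rises. Removing all six can raise u enough to replace the lost p, returning F to normal. Thus a normal full mutant cannot exclude regulated release or predict how subsets behave.

It follows that both must be tested together. Transform in parallel with alanine substitutions of the conserved kinase-consensus serines, overlapping pairs of those, and all six, plus a glutamate version of the consensus subset. Follow the line with the highest F relative to wild type.

The rise in u is an inference from thin evidence. Check it by depleting the kinase: wild-type protein should stay bound, while a bypassing mutant should still leave.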